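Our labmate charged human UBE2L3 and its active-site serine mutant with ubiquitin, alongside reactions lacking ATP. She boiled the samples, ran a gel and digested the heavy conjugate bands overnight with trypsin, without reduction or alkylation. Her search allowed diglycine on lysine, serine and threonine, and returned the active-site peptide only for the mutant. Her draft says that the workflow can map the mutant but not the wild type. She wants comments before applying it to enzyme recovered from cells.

That draft would blame chemistry for what may be only a search setting. Cysteine was never allowed to carry the modification, so the wild-type site could not be reported. With heavy bands and no thiol reductant, she should expect enough thioester to outlast boiling and digestion for identification.

She should rerun the files with variable 114.0429 Da on cysteine too, retaining 3+ and 4+ precursors. Any hit needs an accurate mass, fragments ruling out nearby acceptors and absence from the ATP-free sample. General evidence for survival is modest, but her two conjugates are exactly the standards needed to check it.

Success would not show that recovery is high or guarantee detection from cells. Even serine-linked ubiquitin can be lost at 95 °C or overnight at pH 8. She should compare boiled and unboiled lanes and denature the cellular material in SDS without heating. If a site stays missing, Arg-C Ultra with Lys-C (3 hours, pH 5, 37 °C) is worth trying, first on her standards, because its diglycine yield is not established.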